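A mutation aimed at one activity often damages another that uses the same parts. In yeast's origin recognition complex, Orc4-R267A is meant to stop only ATP hydrolysis, but under stringent conditions it also loses ATP-stimulated DNA binding. Hydrolysis therefore looks too important. The better test gives the normal complex a slowly hydrolysed ATP analogue.

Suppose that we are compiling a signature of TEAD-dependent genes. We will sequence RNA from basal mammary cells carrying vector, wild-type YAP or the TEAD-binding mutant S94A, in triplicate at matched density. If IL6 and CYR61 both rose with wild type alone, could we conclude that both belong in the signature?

Membership would rest on one altered protein, whose every defect gets a single explanation. TEAD binding corresponds to hydrolysis, and the overlooked function is association with serum response factor (SRF), which S94A also weakens. The signature would therefore collect SRF-dependent genes too.

The result would show only that the mutated region is required. CYR61 does need TEAD, but IL6 induction, although abolished by S94A, increases when TEAD is depleted. As with the yeast complex, keep the protein normal and intervene elsewhere. Sequence vector and wild-type YAP cells, each with control shRNA or combined TEAD1, TEAD3 and TEAD4 shRNA. Once a fall in CYR61 and ANKRD1 confirms the knockdown, admit only genes whose induction over vector is lost.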